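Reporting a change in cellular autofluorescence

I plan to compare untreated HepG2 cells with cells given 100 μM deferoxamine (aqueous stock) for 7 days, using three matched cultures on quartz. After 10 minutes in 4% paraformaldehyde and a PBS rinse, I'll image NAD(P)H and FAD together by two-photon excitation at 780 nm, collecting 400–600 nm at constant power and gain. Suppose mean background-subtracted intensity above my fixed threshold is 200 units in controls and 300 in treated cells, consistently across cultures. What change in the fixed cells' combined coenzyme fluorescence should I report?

The arithmetic is 300/200, but I first want to check what those units represent. NAD(P)H and FAD imaging was developed on living cells, and its metabolic interpretation relies on intact coenzyme pools, protein binding and redox state. Paraformaldehyde disturbs these, lets some free coenzyme escape and adds some fluorescence of its own. Still, coenzyme fluorescence persists after brief fixation, and 780 nm excitation with 400–600 nm collection captures both species. For fixative fluorescence alone to explain the result, it would have to rise by half the entire control signal, which seems unlikely after an identical 10 minutes in paraformaldehyde. Fixation limits the metabolic interpretation, but the question concerns the fixed cells themselves.

Could deferoxamine supply the extra light? It is an aliphatic hydroxamate with no extended conjugation, and its iron complex is coloured but essentially nonfluorescent. Most free drug is rinsed away too. Spontaneous Raman scattering would be very weak and mainly at wavelengths longer than 780 nm, outside my window. I can dismiss the drug as a source of 100 units.

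The method also assumes that coenzymes are the main emitters. A week of deferoxamine can induce a senescence-like state, so I wonder about lipofuscin, which emits in this band. However, its formation depends heavily on iron-catalysed oxidation, which deferoxamine suppresses. Some contribution is possible, but I would not expect it to account for the increase unless the bright pixels were concentrated in coarse lysosomal granules.

I would report a 50% increase, or 1.5-fold, in mean above-threshold autofluorescence attributed to combined NAD(P)H and FAD in the fixed, treated cells. I would state the threshold and optical settings, and describe this as the brightness of the selected pixels, since it does not measure total coenzyme per cell or a live-cell redox ratio.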